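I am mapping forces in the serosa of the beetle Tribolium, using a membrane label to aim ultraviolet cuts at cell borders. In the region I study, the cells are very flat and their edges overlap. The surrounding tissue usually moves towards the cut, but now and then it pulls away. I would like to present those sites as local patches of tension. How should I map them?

First rule out nuclear hits. In flat, overlapping cells, nuclei can lie under borders, and hitting them correlates with outward movement in fly amnioserosa. Whether this holds in your beetle needs checking. Add a nuclear label in another colour, take a stack before each shot, and deliberately cut both over nuclei and well clear of them, including neighbours' nuclei. Reimage, score damage blind to movement, and tabulate hits against direction. Map tension only where outward movement persists with nuclei spared. Until then, describe those sites as unexplained and possibly artefactual.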